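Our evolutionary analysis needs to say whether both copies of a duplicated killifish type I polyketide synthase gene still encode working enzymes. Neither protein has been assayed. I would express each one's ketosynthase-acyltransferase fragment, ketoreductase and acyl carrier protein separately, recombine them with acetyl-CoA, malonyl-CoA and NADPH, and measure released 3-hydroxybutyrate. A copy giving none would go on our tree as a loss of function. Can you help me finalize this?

Before scoring a loss, assay each copy with *E. coli* acyl carrier protein (ACP) as well as its own. In the separated duck synthase ApPKS, native ACP gets loaded but yields no detectable product, while *E. coli* ACP yields product. Should killifish behave likewise, your tree would show a loss that never occurred.

Use equal concentrations of holo-ACP, the form carrying the phosphopantetheine arm. Confirm by mass spectrometry that each carrier receives malonyl and each ketosynthase its acetyl starter. If not, first try adding active acyltransferase or preloading the carrier.

Keep native ACP wherever it works. Where only the bacterial carrier works, require product to vanish when the ketosynthase's catalytic cysteine becomes alanine. Where neither works, check that the ketoreductase reduces each acetoacetyl-ACP, then suspect the fragment and try the intact synthase.

*"Why would an enzyme's own carrier fail, and does that change the plan?"*

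The cause is unsettled. The detached carrier might contact the ketosynthase poorly, or its product might escape reduction. Either way, ketosynthase-dependent product on the bacterial carrier demonstrates condensation, so run both carriers before annotating the tree.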